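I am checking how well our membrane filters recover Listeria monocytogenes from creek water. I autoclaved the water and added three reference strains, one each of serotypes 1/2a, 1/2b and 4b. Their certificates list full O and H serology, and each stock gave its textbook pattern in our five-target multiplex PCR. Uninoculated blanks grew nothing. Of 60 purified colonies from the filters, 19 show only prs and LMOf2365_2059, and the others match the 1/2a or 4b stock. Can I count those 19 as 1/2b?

Yes, count them as 1/2b, using the ordinary band key.

That pattern needs confirmation when an isolate's background is unknown, as it would be in untreated creek water. A 4b clone, ST782, lacks LMOf2365_1900, and certain 1/2a strains have lost lmo0737 and gained LMOf2365_2059. Both give the same two bands as 1/2b, however often the PCR is repeated. Telling them apart takes sequence-based relatedness or full O and H serology.

Your water was autoclaved, however, and the blanks support the conclusion that your colonies came from the three strains you added. Their serotypes are already established by serology, and you have seen that each gives its own expected pattern. None of those misleading strains is in the experiment, so the bands only have to distinguish three known cultures.

Check the run's positive and no-template controls as usual, assign each colony to its matching stock, and report 19 of 60, or about 32%, as 1/2b. Compare that share with the strain's share of the inoculum. You need no further sequencing or serology.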